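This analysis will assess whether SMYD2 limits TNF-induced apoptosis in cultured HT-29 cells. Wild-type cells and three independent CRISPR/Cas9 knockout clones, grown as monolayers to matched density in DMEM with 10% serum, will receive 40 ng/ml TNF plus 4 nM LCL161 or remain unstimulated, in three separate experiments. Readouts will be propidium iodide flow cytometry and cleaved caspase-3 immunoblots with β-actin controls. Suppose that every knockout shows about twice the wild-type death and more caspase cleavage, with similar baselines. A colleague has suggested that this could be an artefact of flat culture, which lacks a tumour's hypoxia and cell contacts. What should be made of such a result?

Each knockout clone will be compared with wild-type cells within each experiment, taking the three experiments as the replicates. Similar death in unstimulated cultures would indicate that losing SMYD2 does not simply leave the cells sick, and that the difference emerges on stimulation. Agreement among three independent clones would make a chance clonal trait or an incidental mutation an unlikely cause. Propidium iodide reports loss of membrane integrity from any form of death, so the accompanying rise in cleaved caspase-3, relative to β-actin, is what links the extra death to apoptosis.

For flat culture to create a false difference, the genotypes would have to experience different conditions, such as unequal crowding or access to the stimulus. Here they grow in the same format and medium, at matched density, and receive the same doses. Oxygen supply and the extent of cell contact are therefore shared, leaving genotype as the explanation for the twofold difference. Hypoxia or three-dimensional contacts might alter the size of the effect in a tumour, but that concerns how far the finding extends. The question being asked is about cultured HT-29 cells, and monolayers answer it directly, so the colleague's suggestion calls for no change to the design or its interpretation.

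The report will give the percentage of propidium iodide-positive cells for each clone, with and without stimulation, alongside the immunoblots. It will name the stimulus in full, since LCL161 depletes cIAP proteins and thereby steers TNF signalling towards death.

The result will be read as good evidence that SMYD2 limits apoptosis induced by TNF plus LCL161 in cultured HT-29 cells, with its loss roughly doubling cell death under these conditions.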